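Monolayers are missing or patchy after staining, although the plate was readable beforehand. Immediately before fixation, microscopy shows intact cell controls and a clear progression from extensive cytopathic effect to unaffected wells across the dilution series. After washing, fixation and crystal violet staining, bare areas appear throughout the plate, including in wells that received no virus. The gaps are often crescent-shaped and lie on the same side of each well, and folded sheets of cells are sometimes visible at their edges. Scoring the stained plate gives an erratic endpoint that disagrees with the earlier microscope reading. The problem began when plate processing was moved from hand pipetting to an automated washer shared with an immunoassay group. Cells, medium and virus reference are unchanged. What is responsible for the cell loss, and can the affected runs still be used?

The automated washer is almost certainly stripping the monolayers. Crescents on the same side of each well, folded sheets and losses in virus-free wells point to mechanical damage. The likeliest cause is a dispense jet set for ELISA plates, followed by aspiration pins sitting too low or pulling too hard. Detergent left from immunoassay buffer could make it worse.

To confirm, process one uninfected plate by hand and another on the washer, inspecting after each step. Damage under the dispense position implicates flow, while damage under the aspiration pins implicates height or suction.

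Return to hand pipetting for now. To use the washer, fix before washing, for example in 4% formaldehyde for 20 to 30 minutes, which also avoids putting live virus through shared equipment. Flush out the immunoassay buffer and save a separate program with the slowest dispense aimed at the wall and aspiration raised to leave about 50 µL in a 96-well plate. Verify it against manual processing, and decontaminate the washer if unfixed plates went through it.

The stained results are invalid, because detachment cannot reliably be distinguished from cytopathic effect. Runs can be salvaged if the microscope readings were recorded well by well, the controls and reference passed, and your procedure permits that readout or a documented deviation. Otherwise, repeat them, and review every run since the switch.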